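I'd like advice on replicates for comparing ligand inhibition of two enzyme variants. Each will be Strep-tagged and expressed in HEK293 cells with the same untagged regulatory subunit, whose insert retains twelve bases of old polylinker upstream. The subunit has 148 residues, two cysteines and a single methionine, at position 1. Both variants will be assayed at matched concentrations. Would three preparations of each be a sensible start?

Unequal enzyme yield is the usual concern, but matching concentrations takes care of that. The borrowed sequence ahead of an untagged gene is more interesting, since purification through a partner never checks that the protein begins where intended. Such leftovers can make a shortened, unregulated subunit the main product, probably because ribosomes begin at a later methionine. That would flatten both inhibition curves and conceal a difference between variants.

This route needs an internal methionine, however, and your subunit has none. There is no second in-frame AUG from which to make the shortened form.

Use the construct as it is. Start with three independent transfections and purifications per variant, handling the variants in pairs on the same days. Fit each titration separately, and compare potency and maximal inhibition with the preparation as your unit of replication.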